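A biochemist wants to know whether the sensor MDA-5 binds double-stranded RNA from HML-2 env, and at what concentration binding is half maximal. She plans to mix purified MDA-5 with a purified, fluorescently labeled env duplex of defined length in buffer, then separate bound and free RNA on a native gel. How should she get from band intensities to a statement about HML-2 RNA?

First ask what could generate the signal. In a cellular knockdown, that can be hard to answer: an shRNA pool against HML-2 can also lower other retrovirus families in THP1 cells, so those families need measuring before a phenotype is credited to the target. Here the tube holds one purified protein and one purified RNA. It contains no hairpins and no other families, and the label is on the env duplex. A protein-dependent shift therefore reports binding to that RNA, and the ordinary analysis applies.

1. Each labeled molecule runs as either free or bound RNA. Within the detector's linear range, and provided binding does not alter fluorescence, intensity is proportional to amount. Subtract background, and use a lane without protein to locate the free band.
2. Call the free intensity F and the total shifted intensity B. The fraction bound is then f = B/(B + F). Taking this ratio within each lane cancels differences in loading.
3. Binding depends on free protein, whereas the known quantity is added protein. Keep the RNA dilute enough that it binds only a small share of the protein, so that the two are nearly equal.
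4. Titrate MDA-5 from little binding to a plateau. Hold salt, temperature and nucleotide conditions constant, and check that longer incubation does not change f.
5. MDA-5 assembles cooperatively along double-stranded RNA, so fit f = fmax × P^n/(K^n + P^n). Here P is protein concentration, fmax is the plateau, and n describes steepness.
6. Setting P equal to K gives f = fmax/2, so K is the concentration she wants. Repeat the titration independently three times to estimate its uncertainty.

No term in this calculation depends on the expression of another retroviral family. She should run the titration as planned and report K as the half-maximal concentration for MDA-5 binding to this HML-2 duplex under her buffer conditions.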